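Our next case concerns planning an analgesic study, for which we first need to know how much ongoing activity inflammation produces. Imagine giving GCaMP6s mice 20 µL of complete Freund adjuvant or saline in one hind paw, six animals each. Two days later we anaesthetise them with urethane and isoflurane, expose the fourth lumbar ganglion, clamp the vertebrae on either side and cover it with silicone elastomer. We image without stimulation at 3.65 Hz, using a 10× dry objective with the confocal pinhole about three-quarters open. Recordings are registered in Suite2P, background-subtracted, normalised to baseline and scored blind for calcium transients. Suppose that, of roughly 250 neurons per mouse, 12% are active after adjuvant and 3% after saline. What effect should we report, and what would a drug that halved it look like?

Breathing and pulse can move a ganglion enough to change a cell's brightness, and Suite2P cannot restore a cell that leaves the focal plane. Here, though, the clamps and silicone restrain the tissue, while a 10× dry objective with a fairly open pinhole gives a thick optical section. A few micrometres of movement should barely affect somata tens of micrometres across. To explain your difference, motion would have to mimic fast-rising, slowly decaying transients in over twenty extra cells per mouse, selectively after adjuvant injected far from the ganglion. That is unlikely.

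The preparation could also alter firing. Silicone elastomer is a fairly benign cover, but surgery and the saline injection may provoke some activity, while urethane and isoflurane may damp it. Both groups share these exposures, so they qualify the absolute percentages without plausibly creating a fourfold difference. Keep isoflurane and paw temperature matched, particularly once you add a drug.

The remaining concern is what counting active cells captures. GCaMP6s is slow enough for 3.65 Hz to catch bursts, but isolated spikes may be missed and steady firing can be absorbed into the baseline. This probably makes your count conservative. It also means that a neuron firing half as often may still be scored as active.

I would report that inflammation raised the proportion of neurons with detectable ongoing activity under anaesthesia from 3% to 12%, a rise of nine percentage points or fourfold, with intervals based on six mice per group. That is about 30 active cells per mouse against seven or eight. A drug that halved the inflammatory excess would give 7.5%, or about 19 cells, so power the study for a 4.5-point fall. Reaching 6% would halve total activity and remove two-thirds of the excess. Record transient frequency too, to catch a drug that slows cells without silencing them.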